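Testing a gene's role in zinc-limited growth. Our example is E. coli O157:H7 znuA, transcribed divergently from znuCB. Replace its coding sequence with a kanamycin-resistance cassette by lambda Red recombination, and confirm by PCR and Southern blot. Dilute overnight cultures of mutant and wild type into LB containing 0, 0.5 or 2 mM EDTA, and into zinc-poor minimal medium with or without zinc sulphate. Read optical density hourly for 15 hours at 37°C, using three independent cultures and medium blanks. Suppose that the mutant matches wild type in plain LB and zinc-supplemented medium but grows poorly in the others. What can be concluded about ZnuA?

My first question is whether the poor growth really reflects zinc. EDTA also binds iron, manganese, calcium and magnesium, and it destabilises the outer membrane, so the LB results alone would be ambiguous. But the mutant also struggles in minimal medium without any chelator, and zinc sulphate restores it. Sulphate is ordinarily plentiful in such media, which leaves zinc as the relevant addition. Normal growth in plain LB also argues against general sickness from the cassette.

Next I wonder whether the replacement has disturbed a neighbour. Because znuCB is transcribed divergently, the cassette cannot interrupt its transcript through ordinary polarity. The promoters are close together, so an effect on expression is possible, but it would have to cripple ZnuBC to explain this phenotype, and even then it would implicate the same transporter. Downstream of znuA lies mepM, encoding a cell-wall endopeptidase whose reduced expression could add to EDTA sensitivity. To overturn the reading, though, that would have to account for the whole zinc-reversible defect while loss of the transporter's zinc-binding subunit did almost nothing. I find that unlikely. Restoring znuA alone in trans would formally settle the attribution, which PCR and Southern blotting cannot do, and I would expect it to rescue growth in zinc-poor medium.

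I would therefore conclude that ZnuA is needed for efficient growth of this strain when zinc is scarce, and is dispensable when zinc is plentiful. That fits its role as the periplasmic binding protein of the high-affinity ZnuABC importer, with lower-affinity routes such as ZupT sufficing at higher zinc concentrations. The curves measure growth, so they support that transport role without directly measuring zinc binding or uptake.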